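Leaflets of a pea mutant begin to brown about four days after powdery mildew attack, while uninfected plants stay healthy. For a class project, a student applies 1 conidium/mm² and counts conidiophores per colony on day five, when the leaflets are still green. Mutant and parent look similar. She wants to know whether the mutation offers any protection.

Question 1: Why might her counts miss protection?

Answer: Mildew requires live tissue, and so few spores may delay browning until after she has counted.

Question 2: What should she do next?

Answer: She should add plants given about 100 conidia/mm² alongside the sparse treatment. On day seven, she should divide conidiophores in random fields, including dead or empty ones, by the area surveyed, because colonies overlap.

Question 3: Will those settings suit pea?

Answer: That is uncertain, as they come from Arabidopsis. She should time browning in a pilot and sample about three days later.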